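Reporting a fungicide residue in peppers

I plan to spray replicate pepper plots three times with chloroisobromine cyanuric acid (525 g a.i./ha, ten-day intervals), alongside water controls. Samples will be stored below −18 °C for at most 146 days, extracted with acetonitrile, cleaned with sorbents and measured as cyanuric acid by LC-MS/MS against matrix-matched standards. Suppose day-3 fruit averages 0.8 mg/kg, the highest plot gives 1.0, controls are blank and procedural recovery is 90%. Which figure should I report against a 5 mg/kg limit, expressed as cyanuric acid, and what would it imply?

Report the highest plot value, 1.0 mg/kg as cyanuric acid, against the limit, and give the mean of 0.8 mg/kg alongside it. Day-3 residues are one-fifth of the limit at most, which supports a three-day pre-harvest interval under this spray programme and these trial conditions.

The highest value is the conservative comparison because a limit applies to individual lots. No molecular-weight conversion is needed, since both your measurement and the limit are expressed as cyanuric acid. Blank controls exclude meaningful background, and 90% recovery is within the usual 70–120% range. Report the result uncorrected and state the recovery; correction would only raise it to about 1.1 mg/kg.

Loss during 146 days of storage would bias the result downwards, but about 80% would have to disappear to conceal an exceedance. That is implausible for a compound as stable as cyanuric acid kept below −18 °C, so the peppers comply with a comfortable margin.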